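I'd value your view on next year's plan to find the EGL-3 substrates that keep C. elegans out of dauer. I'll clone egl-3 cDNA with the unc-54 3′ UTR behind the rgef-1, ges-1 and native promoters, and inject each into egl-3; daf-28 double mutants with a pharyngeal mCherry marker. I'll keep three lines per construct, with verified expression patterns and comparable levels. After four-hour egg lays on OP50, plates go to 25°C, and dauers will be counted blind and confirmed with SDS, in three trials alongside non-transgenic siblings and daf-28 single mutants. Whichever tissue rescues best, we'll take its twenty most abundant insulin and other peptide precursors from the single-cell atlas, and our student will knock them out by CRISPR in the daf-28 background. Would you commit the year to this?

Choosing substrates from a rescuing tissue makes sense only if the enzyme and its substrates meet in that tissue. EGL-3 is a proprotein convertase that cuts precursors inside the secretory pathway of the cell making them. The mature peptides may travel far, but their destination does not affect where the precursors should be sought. But could the enzyme travel too? A protein in the secretory pathway may be released and meet precursors from other cells. Whether that is enough for rescue cannot be worked out from principles. What has been observed experimentally is that intestinal EGL-3 can suppress dauer in egl-3; daf-28 animals at least as well as neuronal EGL-3, even though its key substrates are detected only in neurons. Secretion is an unproven explanation, the evidence is limited, and other phenotypes are rescued only from particular neurons, so this is a risk to test in these strains.

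If it happens here, the unchanged plan will look like a success. All three ges-1 lines could give few dauers, with clean intestinal expression and comparable levels, while their non-transgenic siblings arrest. The student would then delete twenty intestinal precursors and probably find little. Those negatives would be easy to blame on insulin redundancy, when the relevant neuronal peptides had never been on the list.

The year should therefore not rest on the best-rescuing tissue. First remove endogenous egl-3 from neurons and from intestine separately in the daf-28 background, using the same three-trial dauer assay to learn where it is normally needed. Then draw the twenty candidates across tissues, guided by that result, and keep neuronal insulins on the list even if the intestine rescues best.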